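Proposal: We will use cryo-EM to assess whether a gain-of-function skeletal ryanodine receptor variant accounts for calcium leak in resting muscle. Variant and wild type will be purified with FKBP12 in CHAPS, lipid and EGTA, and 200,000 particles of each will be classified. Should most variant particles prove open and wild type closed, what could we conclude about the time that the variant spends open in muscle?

Review: Both samples sit in a large excess of one supporting reagent that is never varied. Such a reagent can exert a substantial effect through weak contacts, and need not affect two proteins equally. Phosphate buffer, for example, competes with substrate for the enzyme KPC-2 while barely touching its relative TEM-1, so checking the relative would falsely clear the buffer.

Closed wild type would offer the same false reassurance about CHAPS. The detergent probably favours opening, which a stable channel resists and a sensitized one may not. The proposed outcome would support easier opening of the variant, but could enormously overstate its leak in muscle.

Indeed, a mutant can be predominantly open in CHAPS with lipid despite almost never opening in resting bilayers, although this isn't true of every disease variant. Please add recordings of both channels at rest and with 2 mM ATP at 40 nM free calcium, using the stimulated ones to predict their order on the grid. Specify identical buffers, grid supports and processing. Then report the open fraction as a shift relative to wild type in this preparation, and drop the inference about time spent open in muscle.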